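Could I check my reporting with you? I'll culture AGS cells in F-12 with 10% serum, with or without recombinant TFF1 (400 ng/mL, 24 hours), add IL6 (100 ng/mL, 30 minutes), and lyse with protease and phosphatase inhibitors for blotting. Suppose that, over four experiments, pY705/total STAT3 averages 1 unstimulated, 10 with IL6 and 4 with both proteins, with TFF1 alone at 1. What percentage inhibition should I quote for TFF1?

The figure depends on whether you count the basal signal. IL6 raises your ratio from 1 to 10, an induced response of 9. With TFF1 present, it rises from 1 to 4, a response of 3. Because TFF1 alone leaves the baseline unchanged, the subtraction is straightforward.

One thing to consider is whether the preparation's buffer or a contaminant causes the drop. It would have to remove two-thirds of the IL6 response while leaving basal phosphorylation alone. At 400 ng/mL, a typical stock is diluted several hundredfold or more, and any carrier protein is trivial beside 10% serum. Normalising to total STAT3 also accounts for simple cell loss. A potent contaminant isn't strictly excluded, and immunodepleting TFF1 would test that, but nothing here points to one and it wouldn't alter the arithmetic.

The other consideration is blot linearity. A saturated IL6 band would make you underestimate inhibition, but a tenfold range is well within the reach of unsaturated digital imaging, so I see no particular reason to distrust it.

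I would quote about 67% inhibition of the IL6-induced response, calculated as (10 − 4)/(10 − 1). You could write, "Pretreatment with recombinant TFF1 (400 ng/mL, 24 hours) inhibited the IL6-induced increase in pY705/total STAT3 by 67%, without affecting basal phosphorylation." The alternative, 60%, describes the fall in the whole stimulated signal including baseline, so state which definition you used. For the final mean and error, calculate the percentage within each of your four experiments.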